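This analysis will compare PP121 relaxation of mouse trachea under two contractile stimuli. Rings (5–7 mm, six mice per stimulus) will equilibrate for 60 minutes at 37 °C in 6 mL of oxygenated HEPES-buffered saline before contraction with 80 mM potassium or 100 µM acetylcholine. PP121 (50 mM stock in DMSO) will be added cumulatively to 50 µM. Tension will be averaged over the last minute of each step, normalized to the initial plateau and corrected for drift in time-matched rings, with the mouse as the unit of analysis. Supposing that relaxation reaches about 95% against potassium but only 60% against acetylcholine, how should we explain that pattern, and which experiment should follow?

Let's follow a muscle cell through each contraction. In 80 mM potassium, it stays depolarized, and its tension depends mainly on calcium entering through L-type channels. Opening potassium channels can do little to relax it. In acetylcholine, it also releases stored calcium, admits calcium through other channels and becomes more calcium-sensitive through Rho kinase and protein kinase C. It can therefore keep some force when L-type entry stops.

As we add PP121, the cell also meets rising DMSO. Could that be relaxing it? Reaching 50 µM from a 50 mM stock takes 6 µL in 6 mL, or 0.1%. We would expect a few percent relaxation at most, as a rough estimate, far short of either response or the gap between them. Giving the time-matched rings the same DMSO additions covers this along with spontaneous fade.

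We should also remember that 100 µM acetylcholine drives the cell nearly maximally throughout dosing, and strong muscarinic stimulation blunts many relaxants. That could contribute appreciably to the gap, so 60% describes this agonist dose and cannot be read as the exact share of one pathway. It still fits the idea that acetylcholine recruits force that PP121 suppresses less well.

Our likeliest explanation is that PP121 inhibits contraction supported by voltage-dependent calcium entry, while partly sparing the additional muscarinic pathways. Since PP121 is a kinase inhibitor, this need not mean direct channel block. Next we should contract rings with acetylcholine, apply a maximally effective nifedipine concentration, and then add PP121 or vehicle, alongside PP121 alone. If nifedipine leaves a similar residual tension and PP121 adds nothing, a shared L-type pathway is supported. Further relaxation would reveal an additional action on other calcium sources or calcium sensitivity. Recording L-type currents in isolated myocytes would then test whether channel activity actually falls.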